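When does a drug's effect misstate its target's importance? Valinomycin should speed a charge-transporting enzyme in vesicles by removing the voltage that resists it. With one nitric oxide reductase it also slows the enzyme directly, so charge transport can seem absent.

Cycloheximide may err the other way. It stops translation so that amino acids accumulate and stimulate growth signalling, but the decay of a short-lived signalling inhibitor possibly adds to this. A second action can thus mask or magnify the first.

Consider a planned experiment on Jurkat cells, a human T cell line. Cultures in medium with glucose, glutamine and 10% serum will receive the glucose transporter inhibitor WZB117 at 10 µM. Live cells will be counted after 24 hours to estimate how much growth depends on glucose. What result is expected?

Growth, too, draws on more than one process. Should the drug restrain respiration as well as glucose entry, the effects would reinforce each other, as proposed for cycloheximide. Counts may well fall, possibly by more than glucose restriction explains.

In activated primary human CD4+ cells, 1 µM WZB117 can already diminish respiration, probably off-target, although abolishing glycolysis takes around 100 µM. Results vary among laboratories, and Jurkat cells need their own test. Across that range, measure oxygen consumption without glucose for 25 minutes, then acidification after adding 1 g/L. Recheck promising doses, including viability, in serum at 24 hours. If none strongly inhibits glycolysis while sparing respiration, withdraw and restore glucose instead.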